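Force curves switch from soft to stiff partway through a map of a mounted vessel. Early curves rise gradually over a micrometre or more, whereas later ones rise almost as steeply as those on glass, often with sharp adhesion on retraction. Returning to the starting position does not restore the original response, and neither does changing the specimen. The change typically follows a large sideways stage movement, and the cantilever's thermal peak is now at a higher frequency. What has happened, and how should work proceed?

The bead has most likely been sheared off the cantilever. Losing its mass raises the resonance frequency, and the bare lever or glue stub then makes steep, sticky contact. Persistence on another specimen places the fault in the probe.

1. Withdraw and inspect the lever optically, from the side if possible. If the bead remains, look for a bubble or tissue debris. Rewet to clear a bubble, or clean with dilute enzymatic detergent and rinse.
2. Replace the probe if the bead is missing or cleaning fails. Recalibration cannot restore a known contact geometry.
3. Calibrate the replacement's deflection sensitivity and spring constant. Record its thermal peak in buffer and a few curves on a soft reference gel for later checks.
4. Review the curves in acquisition order. Keep those clearly preceding the change and exclude everything afterwards, including subsequent specimens.
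5. Resume on a fresh area, since the collision may have scraped the endothelium.

Mounted vessels often vary in height by more than the piezo range, so withdraw at least 100 to 200 µm with the motor before stage movements, and further near folds, pins or cut edges. Use small maps on flat regions, approaching afresh each time. A spare calibrated probe will let work continue while the tissue is still fresh.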